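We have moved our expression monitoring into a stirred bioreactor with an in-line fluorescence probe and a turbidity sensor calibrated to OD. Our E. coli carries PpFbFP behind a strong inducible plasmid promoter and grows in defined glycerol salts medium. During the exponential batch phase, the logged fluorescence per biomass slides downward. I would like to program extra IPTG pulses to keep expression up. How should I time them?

Hold off on the pulses, because induction may already be constant. Heavily expressed PpFbFP can give this trace in minimal glycerol medium whichever instrument watches it. Some of the protein is degraded, and new protein might also lack flavin, though that is unconfirmed.

Build two more versions of your plasmid, one with iLOV as the preferred sensor and one with YFP as a reference. Run all three separately in the same host and medium at several IPTG concentrations, keeping dissolved oxygen high enough for YFP to mature. Include a nonexpressing run.

For each exponential phase, calculate c as fluorescence/OD minus the nonexpressing ratio. Fit ln(OD) against time for μ and ln(c) for s. Net fluorescence production per biomass is c(μ + s), and s near zero means steady state.

Investigate induction only if YFP also declines. If it holds level, monitor with iLOV once you have confirmed that their profiles match. Blotting equal biomass from three times can help distinguish protein loss from dark protein. The effect is documented only narrowly, so these reactor runs are your real test.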